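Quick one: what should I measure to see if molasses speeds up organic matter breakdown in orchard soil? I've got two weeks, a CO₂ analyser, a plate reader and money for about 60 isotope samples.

Measure CO₂ production and its δ¹³C, so you can separate soil carbon from respired molasses. Use cane molasses, which is about −12‰ against roughly −27‰ for most orchard soils. Beet molasses won't give that contrast.

Take five independent soil samples, sieve them, and let them settle for three days at 20 °C and about 50% of water-holding capacity. Split each between two 1-litre jars with 50 g each, mixing in diluted molasses at about 500 mg C per kg, or your field rate, and equal water for the controls.

Measure CO₂ and sample for isotopes on days 1, 2, 4, 7 and 10, flushing with CO₂-free air after each sampling. Use less soil if CO₂ exceeds about 1%. That takes 50 isotope samples, leaving ten for the molasses, blanks and repeats. Check the lab's turnaround now.

The soil's share of the CO₂ is (sample δ minus molasses δ) divided by (control δ minus molasses δ). Multiply by total CO₂ and sum the intervals. Any excess over the controls is your evidence of faster breakdown.

No excess doesn't rule it out, because microbes can respire sugar while breaking down organic matter for nitrogen. That's less likely in fertilised soil. If yours is nitrogen-poor, consider moving 20 control gas analyses to ¹⁵N pool dilution, measuring gross nitrogen mineralisation in parallel jars extracted at 0 and 24 hours. Molasses contains nitrogen too, so an increase is only suggestive.

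If the soil has a history of C4 grasses, spike the molasses with ¹³C-sucrose, accepting that this traces only its sugar. Avoid soil that fizzes with acid, since carbonate distorts the signal. Plate reader assays of β-glucosidase and chitinase are optional support, but can't establish faster decomposition themselves.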